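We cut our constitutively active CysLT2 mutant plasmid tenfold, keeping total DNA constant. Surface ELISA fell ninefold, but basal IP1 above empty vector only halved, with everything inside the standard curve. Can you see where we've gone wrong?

You probably haven't gone wrong. A strongly constitutive receptor can behave as though it has a receptor reserve even without agonist, so a ninefold drop can leave about half the IP1. The likely reason is that Gq, PLC or the lipid supply becomes limiting, putting your higher dose on the plateau. Staying inside the standard curve only rules out saturation of the detection.

To confirm, run eight threefold plasmid dilutions with total DNA constant, including wild type and empty vector, and plot IP1 against surface ELISA from parallel wells. A curve that rises and then flattens settles it. Compare mutant and wild type by their slopes in the low, linear range, since dividing IP1 by expression on the plateau understates activity. Receptor too scarce to detect may still signal, so take your zero from empty vector.

If the top doses have fewer cells or IP1 turns downward, chronic signaling is probably costing you cells or causing adaptation. Normalize to cell number and read earlier, around 24 hours after transfection. Less likely, the surface ELISA is missing an active intracellular pool. A permeabilized ELISA would show whether total receptor fell much less than ninefold, in which case plot against that.

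If even the low doses give a flat response, dilute further or use a weaker promoter. Keep the lithium incubation identical across plates, and include wells without lithium, because a strongly active mutant can build up IP1 before the assay starts.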